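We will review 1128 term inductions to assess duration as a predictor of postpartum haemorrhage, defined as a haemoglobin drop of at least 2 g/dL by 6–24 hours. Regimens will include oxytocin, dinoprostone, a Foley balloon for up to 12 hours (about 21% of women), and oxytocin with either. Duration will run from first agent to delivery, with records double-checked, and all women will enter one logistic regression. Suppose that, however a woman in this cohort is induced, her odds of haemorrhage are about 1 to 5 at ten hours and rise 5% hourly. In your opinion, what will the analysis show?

I picture the uterine muscle as the hours pass. Under oxytocin it contracts repeatedly, tires and loses receptor responsiveness, whereas with a balloon it may lie fairly quiet for half a day. That makes me wonder whether pooling could manufacture a trend, with balloon patients both taking longer and bleeding more for other reasons. But that needs the regimens to differ in risk at a given duration, and here they share the same odds at ten hours and the same hourly rise. The balloon only moves women further along one common curve, so it introduces no confounding.

After delivery, the muscle clamps down, and haemoglobin falls as fluid replaces the lost blood. Sampling at six hours could miss some of that fall, but timing would have to track induction length strongly to distort the slope, and I see no reason to expect that.

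I expect the regression to recover an odds ratio of about 1.05 per hour, or 1.6 per ten hours. That means risks of about 17% at ten hours, 25% at twenty and 35% at thirty. Assuming durations have a standard deviation near eight hours, the 95% interval would be roughly 1.03 to 1.07, making duration a clear though modest predictor.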